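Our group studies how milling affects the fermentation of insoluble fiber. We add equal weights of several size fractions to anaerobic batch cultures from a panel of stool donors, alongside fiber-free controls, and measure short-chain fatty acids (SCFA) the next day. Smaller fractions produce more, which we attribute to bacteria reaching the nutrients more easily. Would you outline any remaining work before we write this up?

I would add one experiment to ask whether size matters when the particles provide no food. Inert solids can give a modest SCFA increase that is greatest with fine particles, and your current controls cannot distinguish this from nutrient access. Not every lab finds it, so test your own system.

1. Match washed inert beads to your fiber sizes, and weigh out several loads from 0 to 500 mg per 2 mL.
2. Above all, provide equal fermentable carbon with and without beads, or there will be too little fermentation to compare. Use 5% glucose, which can still show the effect after a day, plus a series yielding about as much SCFA as your fiber.
3. Inoculate at 1% from overnight cultures of the same donors, at least five, and incubate anaerobically at 37°C for 24 hours.
4. Analyze SCFA ~ bead size + bead mass + (1 | donor).
5. Set the bead size effect beside the fiber size effect at similar surface area, treating the comparison as approximate.

If the beads reproduce part of your trend, report a likely physical contribution alongside nutrient access.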